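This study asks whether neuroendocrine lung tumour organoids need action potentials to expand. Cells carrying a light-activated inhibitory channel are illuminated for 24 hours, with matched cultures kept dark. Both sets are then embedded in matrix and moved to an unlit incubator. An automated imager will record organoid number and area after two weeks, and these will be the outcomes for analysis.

Illumination ends just as growth begins, so the cells may rebound from silencing and behave as a stimulated group. Our primary comparison will therefore use added cultures inhibited for the full two weeks against dark controls, with recordings verifying sustained suppression. Channel-free cells will receive identical lighting. Only reduced growth under maintained inhibition, with channel-free cells unaffected, will count as evidence that firing promotes expansion. The one-day group will be analysed separately as possible stimulation. Because rebound is unconfirmed in this system, we will measure phospho-CREB before, during and repeatedly after illumination.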